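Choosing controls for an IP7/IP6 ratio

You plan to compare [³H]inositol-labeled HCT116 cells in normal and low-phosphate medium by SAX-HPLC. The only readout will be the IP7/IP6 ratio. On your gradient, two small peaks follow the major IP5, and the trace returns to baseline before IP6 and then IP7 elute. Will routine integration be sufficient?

Diagnosis: Extra care is needed when one of those small peaks is to be reported as 5PP-IP4. In HCT116 cells lacking IP6K1 and IP6K2, that peak is greatly diminished but retains unidentified material, while the adjacent minor IP5 increases. Measuring it calls for separate windows and comparison with IP6K-null cells.

Your ratio uses neither small peak. Both have left the column before IP6 appears, so their contents enter neither the numerator nor the denominator. You have no reason to add a knockout correction or standards for that earlier region.

Action: Identify IP6 and IP7 by their established elution positions. Set consistent boundaries for every run, starting the IP6 window after the preceding return to baseline. Subtract counting background and, as usual, make sure the smaller IP7 peak has enough counts to measure reliably. Divide IP7 counts by IP6 counts for each replicate, and compare the two media using those ratios as they stand.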